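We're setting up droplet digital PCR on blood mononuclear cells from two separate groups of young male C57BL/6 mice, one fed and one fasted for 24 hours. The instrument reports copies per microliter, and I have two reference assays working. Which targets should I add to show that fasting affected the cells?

A quick readout of Cpt1a, Slc25a20 and Plin2 could wrongly suggest that fasting failed. These PPARα targets increase in human blood mononuclear cells, but in your mice, expect no clear increase in the first two and fewer Plin2 copies. Counting droplets doesn't change that biology.

Add Srebf1, Insig1 and Scd1 to detect SREBP-1 repression. Divide each concentration by the geometric mean of your references, then divide the fasted group's average by the fed group's. All three ratios should be under one. Reports from different labs conflict, so pilot this in mice with confirmed ketosis.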